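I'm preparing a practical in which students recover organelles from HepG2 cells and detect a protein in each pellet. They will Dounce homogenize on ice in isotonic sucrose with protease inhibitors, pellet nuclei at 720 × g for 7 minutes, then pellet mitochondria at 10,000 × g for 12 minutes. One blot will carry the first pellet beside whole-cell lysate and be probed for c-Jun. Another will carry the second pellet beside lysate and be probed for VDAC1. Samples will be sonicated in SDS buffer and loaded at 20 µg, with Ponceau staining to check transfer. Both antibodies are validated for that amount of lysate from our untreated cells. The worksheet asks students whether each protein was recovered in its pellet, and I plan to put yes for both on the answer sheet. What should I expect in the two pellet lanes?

Nuclei sediment readily at 720 × g, and c-Jun is a predominantly nuclear transcription factor. Some could leak out during homogenization, but cold isotonic sucrose is a gentle medium, without the high salt normally used to extract DNA-binding proteins. Sonication in SDS will then release it and shear the DNA that would otherwise make this pellet difficult to load. Low expression in unstimulated cells might have been a concern, except that your antibody already detects it in 20 µg of your own untreated lysate.

VDAC1 is embedded in the outer mitochondrial membrane, so it stays with mitochondria even if students handle them roughly, and 10,000 × g for 12 minutes is sufficient to collect them. Timid douncing would leave some cells intact and reduce the size of that pellet. Because you load equal protein, however, this mainly costs yield, and 20 µg of crude mitochondria should contain more VDAC1 than 20 µg of lysate. The Ponceau stain and adjacent lysate lane will help you recognise a failed transfer or antibody incubation.

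Neither pellet will be pure. The first will include unbroken cells and some mitochondria, while the second will include lysosomes and other membranes. That would matter if students had to establish where each protein resides or how clean the separation was. Your worksheet asks only whether the protein was recovered in its pellet, and a band of the right size answers that whatever else came down with it. Extra fraction markers would add work without changing the answer.

Expect a c-Jun band at roughly 40 kDa in the first pellet, probably as strong as the lysate band or stronger, and a VDAC1 band a little above 30 kDa in the second, probably stronger than its lysate band. I am much surer of their presence than of their relative intensities, which will vary between groups. Run the practical as planned and put yes for both on the answer sheet.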